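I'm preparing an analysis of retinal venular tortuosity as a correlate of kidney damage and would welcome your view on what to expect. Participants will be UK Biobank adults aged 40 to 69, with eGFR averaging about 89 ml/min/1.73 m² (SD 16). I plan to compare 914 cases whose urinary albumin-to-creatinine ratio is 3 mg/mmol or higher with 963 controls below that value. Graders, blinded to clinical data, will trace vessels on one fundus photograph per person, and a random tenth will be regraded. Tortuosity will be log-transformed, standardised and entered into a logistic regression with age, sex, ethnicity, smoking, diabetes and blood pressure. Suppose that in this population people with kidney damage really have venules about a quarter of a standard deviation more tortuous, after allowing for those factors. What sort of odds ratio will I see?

When a measurement is roughly normal with similar spread in two groups, its logistic regression coefficient per standard deviation is approximately the standardised difference between their means. A quarter of a standard deviation therefore gives a log odds ratio near 0.25 and an odds ratio near 1.28.

Because your controls are defined by albumin alone, some will have reduced filtration without albuminuria. For that to dilute the contrast appreciably, they would have to make up a sizeable share of the group. With a mean eGFR of 89 and an SD of 16, the threshold of 60 lies about 1.8 standard deviations below the mean, so roughly 3 to 4% of participants would fall under it, and probably fewer among controls. Even if every one of them had venules as tortuous as the cases, the difference would shrink only from 0.25 to about 0.24, and the odds ratio from 1.28 to 1.27. That is far smaller than your sampling error, so the control definition is fine.

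With 914 cases and 963 controls, the standard error of the log odds ratio will be roughly 0.05. You should see an adjusted odds ratio of about 1.25 to 1.3 per standard deviation of log tortuosity, the lower end allowing for ordinary grading noise, with a 95% confidence interval of roughly 1.15 to 1.4. Your study is very likely to detect an association of that size.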